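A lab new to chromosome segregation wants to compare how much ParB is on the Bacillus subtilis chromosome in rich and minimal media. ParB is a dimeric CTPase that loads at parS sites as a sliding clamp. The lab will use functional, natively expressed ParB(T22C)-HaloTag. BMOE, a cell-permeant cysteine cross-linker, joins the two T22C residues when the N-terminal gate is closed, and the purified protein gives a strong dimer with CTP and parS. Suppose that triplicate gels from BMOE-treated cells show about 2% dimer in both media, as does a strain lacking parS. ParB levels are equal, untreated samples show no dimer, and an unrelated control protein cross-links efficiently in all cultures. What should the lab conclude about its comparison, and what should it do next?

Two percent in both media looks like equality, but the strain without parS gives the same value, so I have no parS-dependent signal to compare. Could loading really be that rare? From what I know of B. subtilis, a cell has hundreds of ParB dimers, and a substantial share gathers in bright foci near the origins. But does sitting in a focus mean having a closed gate? BMOE reports only whether two cysteines are close together when it arrives. The gate must shut for loading, yet nothing here shows that it stays shut afterwards.

Failed chemistry is an unlikely explanation, since the control protein cross-links in every culture and purified ParB shows that these cysteines can be joined. The fusion is also functional, which argues against a general failure to load. ParB hydrolyses CTP, however, so its gate could loosen soon after loading while other contacts keep it on the DNA. That would give plenty of bound protein and almost no dimer. These gels cannot prove that mechanism, but they do show that the readout fails to distinguish cells with parS from cells without it.

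The lab should therefore conclude nothing about loading, neither that it is low nor that it is equal. I expect the cross-link is missing most of the bound ParB, so I would switch to ChIP-qPCR, which does not require a closed gate. Measure recovery at parS sites, their flanks and a distant locus in both media, with the parS-free strain as the baseline. Express each value relative to input at that locus, because rich medium raises origin copy number.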